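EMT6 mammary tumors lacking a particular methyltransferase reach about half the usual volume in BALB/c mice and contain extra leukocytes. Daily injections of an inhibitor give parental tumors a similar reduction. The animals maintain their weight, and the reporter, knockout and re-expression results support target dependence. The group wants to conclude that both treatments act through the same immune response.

Write log volume as baseline − d − aH, where a is an intervention's benefit through adaptive immunity, d is its remaining benefit, and H is 1 in normal hosts and 0 in Rag2-deficient hosts.

The ratio of mean intervention volume to mean control volume is then approximately R = exp(−d − aH). Normal mice reveal only d + a. Thus, an immune-driven knockout and a directly cytostatic drug can both give 0.5, and target controls cannot separate them.

Setting H to zero isolates d. Measure R for both interventions in both hosts, and estimate a from the intervention-by-host interaction on log volumes. R returning to 1 indicates adaptive dependence. Unchanged R indicates direct or innate action.

Infiltration, meanwhile, reflects recruitment and leukocyte supply. An injected drug can cut supply enough to reverse the knockout's effect. Therefore, count CD45+ cells and subsets per milligram around day five and later, checking blood, spleen and treated knockout tumors if they fall.

Claim equivalence only if dependence and direction agree. Reversal is thinly and inconsistently documented, so establish the direction here by measurement.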